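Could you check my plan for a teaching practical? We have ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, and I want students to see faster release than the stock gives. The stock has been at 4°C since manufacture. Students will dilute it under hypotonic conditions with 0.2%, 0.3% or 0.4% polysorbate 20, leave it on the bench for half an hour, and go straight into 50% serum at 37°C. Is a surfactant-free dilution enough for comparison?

Adding surfactant and expecting faster release is the standard approach, and its weakness appears when the mixture is frozen. Polysorbate 80 can then agglomerate the lipid despite sucrose. Even polysorbate 20 and Brij 30, which tolerate freezing, mainly add a burst, because the drug left inside crystallizes and leaves at roughly half its former rate.

Your liposomes go from refrigerator to bench to assay without ever freezing, so go ahead as planned. Polysorbate 20 at 0.2–0.4% under hypotonic conditions is a suitable way to speed release throughout, and you need neither sucrose nor a freeze test.

Have students prepare the three surfactant levels and the control at the same drug concentration, with the same diluent and standing time. Measure the percentage of free drug at zero minutes (R0), thirty minutes (R30) and a few later times. Plot the curves and report 100 × (R30 − R0)/(100 − R0), the percentage of initially encapsulated drug released. Your surfactant-free dilution is the right comparator, and a reproducible increase over it can be read as faster release.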